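A treatment intended to perform one transformation may perform others before anyone identifies the product.

When enzymes digest transfer RNA into nucleosides for counting, certain modified uridines emerge partly as an unidentified heavier product, probably formed during cutting. Counting only the expected form gives a low answer, even though digestion appears finished.

When metals are restored to the enzyme SOD1, its activity returns, but its cysteines can be oxidized along the way. This may explain why it then resists aggregation, a benefit easily credited to the metals. In each case, a reassuring completion check misses a new species.

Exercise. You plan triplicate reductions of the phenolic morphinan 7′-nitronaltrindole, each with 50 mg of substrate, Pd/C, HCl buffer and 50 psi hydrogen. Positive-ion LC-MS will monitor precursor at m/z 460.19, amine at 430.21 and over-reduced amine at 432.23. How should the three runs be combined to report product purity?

Solution. The analysis lists in advance what a reactive mixture may produce, so any other product drops out of the denominator. As with the RNA, material can move to an unmonitored mass. As with SOD1, the intended change can be complete while another site, here the electron-rich phenol ring, is altered. All three runs could agree and still overstate purity.

The missing species cannot be deduced from these comparisons. This hydrogenation in HCl is known to be capable of giving a monochlorinated amine, probably substituted on that ring, although its mechanism and usual level are unknown.

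Before averaging anything, acquire full scans. Extract 464.17 and confirm a coeluting 466.17 at about one-third the intensity, normally resolved from the target. Include every product in each run's total, then report the mean and spread, calling uncalibrated area percentages approximate. To avoid the chlorinated product, run the reductions on the free base with acetic acid in place of HCl.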